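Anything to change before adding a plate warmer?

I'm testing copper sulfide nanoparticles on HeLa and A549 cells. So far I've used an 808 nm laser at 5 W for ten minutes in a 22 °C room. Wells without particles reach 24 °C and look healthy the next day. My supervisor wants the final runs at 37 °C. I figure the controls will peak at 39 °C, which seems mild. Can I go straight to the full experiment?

Best answer: Assume that 5 W will now damage your controls. Starting warm can shrink the tolerable power to a third or a fifth, which would put you around 1 to 1.7 W.

Your 39 °C describes the liquid at the probe. The illuminated cells may be hotter, and you are giving up 15 °C of headroom before injury begins at about 41–45 °C. That explanation is unproven and the factor rests on little evidence, so measure your own limit.

Put particle-free cells on the warmer with your final plate, volume and exposure time. Try 0, 0.5, 1, 1.5, 2 and 2.5 W on both lines. Don't skip the bottom steps, since a series beginning at a third of your old setting might harm every irradiated well.

After 24 hours, divide the blank-corrected metabolic signal by that of dark wells warmed equally long. Count cells as well as staining for death, because missing cells won't stain. Stay below the first drop in the more sensitive line. You may still get strong killing with particles, since those wells start warmer too.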